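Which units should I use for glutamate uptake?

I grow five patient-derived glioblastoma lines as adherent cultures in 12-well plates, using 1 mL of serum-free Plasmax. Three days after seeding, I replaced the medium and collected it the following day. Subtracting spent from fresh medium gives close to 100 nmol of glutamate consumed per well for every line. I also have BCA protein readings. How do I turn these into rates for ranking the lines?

Your 100 nmol is all the glutamate that 1 mL of Plasmax contains. Every line finished its supply, so dividing by protein would merely rank the wells by how little protein they held.

These astrocyte-like cells can express the high-affinity transporter SLC1A2 and strip the medium within about 3 hours. Your interval may include 21 hours with almost nothing to take up, making the calculated rates eightfold or more too small. Label them as lower bounds. Experience differs among laboratories, so establish the timing in your own lines.

Repeat at the same density, taking medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, with matching wells lacking cells. After subtracting their change, fit the early linear portion and calculate:

Uptake (nmol/h/mg) = fall (µM/h) × volume (mL) ÷ protein (mg).

Trust the ranking once each slope rests on several clearly detectable points and survives dropping the final one. If a line is too quick for that, use earlier samples or a larger volume.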